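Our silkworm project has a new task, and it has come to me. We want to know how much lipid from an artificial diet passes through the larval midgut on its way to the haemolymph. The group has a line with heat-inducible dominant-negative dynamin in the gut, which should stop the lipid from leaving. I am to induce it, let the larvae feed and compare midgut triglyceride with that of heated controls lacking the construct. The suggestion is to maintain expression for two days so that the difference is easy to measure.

Two days only helps if lipid keeps entering the cells, and I cannot assume that. Storage changes by uptake plus synthesis, minus export and consumption. In Drosophila larvae, a dynamin block fills the midgut with droplets by about 6 hours, yet they are strongly reduced by 24. One untested explanation is that uptake eventually fails too. If silkworms behave similarly, I could see no excess and wrongly conclude that little lipid passes through.

The fly timings are qualitative and may not transfer, so I need my own time course. I will stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, using our stage and diet and identically heated controls. I will harvest at the earliest strong loading, provisionally 6 hours. If staining is weak, I will check earlier before extending induction.

I will stagger the inductions to keep their lengths equal, confirm droplets in siblings and normalise triglyceride to polar lipid. I will report the excess as lipid retained over that interval, since it is not a direct export rate.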